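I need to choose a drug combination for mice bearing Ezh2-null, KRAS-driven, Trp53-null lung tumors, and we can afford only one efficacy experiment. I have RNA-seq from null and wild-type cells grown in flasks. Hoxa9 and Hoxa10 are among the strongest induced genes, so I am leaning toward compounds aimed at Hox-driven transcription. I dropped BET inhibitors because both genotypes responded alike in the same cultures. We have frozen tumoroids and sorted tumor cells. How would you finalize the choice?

All your evidence for choosing and rejecting drugs comes from flasks. In this model, Hox induction is a monolayer response. Null tumoroids retain H3K27me3 at Hox promoters, and the genes stay unexpressed in both tumoroids and tumors. You could spend your mouse budget targeting a program the tumors never activate.

Rebuild the shortlist first. Sequence the tumoroids and sorted cells, calculate the genotype effect within each, and look at absolute Hox counts. Keep genes that rise in both with log fold change above 0.5 and FDR below 0.05. Then map tumoroid H3K27me3 and require a peak that is lost or at least halved. Expect lung lineage genes such as Foxp2 to emerge. A methylation-dependent candidate should be repressed when you restore wild-type EZH2, but not a catalytically dead version.

Next, test compounds suggested by those targets in tumoroids of both genotypes. Put BET inhibitors back in, since monolayers can miss the greater sensitivity of null cells. Match exposure times across formats, because duration could also contribute. Take the best genotype-selective treatment into mice.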